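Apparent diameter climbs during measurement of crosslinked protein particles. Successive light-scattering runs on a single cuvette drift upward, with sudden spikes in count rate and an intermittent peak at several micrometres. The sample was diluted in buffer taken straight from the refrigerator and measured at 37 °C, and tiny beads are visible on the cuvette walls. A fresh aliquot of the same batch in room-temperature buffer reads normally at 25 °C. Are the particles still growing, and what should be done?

The particles are probably not growing. Cold buffer releases dissolved air when warmed to 37 °C, and the beads on the walls are almost certainly bubbles. Those crossing the beam cause count spikes and an intermittent micrometre peak, which pull the average upward. Warming also lowers the viscosity during the runs, so early readings can be unreliable.

Your normal aliquot suggests that the batch is sound, but it was measured at 25 °C, so confirm with a repeat at 37 °C.

1. Filter the buffer through 0.2 µm and warm it to 37 to 40 °C for about 30 minutes, loosely capped. If possible, degas it under vacuum for 5 to 10 minutes before adding particles.
2. Dilute a fresh aliquot in this buffer, mixing by gentle pipetting, and run it down the wall of a clean cuvette.
3. Cap the cuvette and equilibrate it in the instrument for 5 to 10 minutes, with the viscosity set for 37 °C (about 0.69 mPa·s for water).
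4. Inspect the walls, tap out any bubbles and record five or more runs over at least the period in which you saw the drift.

A steady diameter and count rate settle the matter, and you can discard the earlier runs as bubble artefacts. If spikes persist, run buffer alone, since spikes there point to remaining gas or dust.

If the blank is clean and the size still climbs smoothly without bubbles, the particles may be aggregating at 37 °C. Hold an aliquot at that temperature for an hour and measure it at 25 °C alongside an unheated control. A lasting increase supports aggregation, in which case try lower ionic strength or a pH further from the protein's isoelectric point. For routine sizing, room-temperature buffer at 25 °C is fine.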